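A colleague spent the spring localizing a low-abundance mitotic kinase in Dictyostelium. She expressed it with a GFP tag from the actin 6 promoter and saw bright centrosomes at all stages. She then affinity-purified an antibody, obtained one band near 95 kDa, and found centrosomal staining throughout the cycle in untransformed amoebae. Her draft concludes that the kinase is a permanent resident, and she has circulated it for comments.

The actin promoter stands out, because it drives a normally scarce enzyme at levels that can make fleeting localization appear continuous. The staining cannot settle that doubt. A permanent coiled-coil protein near 95 kDa could share the band and supply the signal, so the two methods could agree for different false reasons. The draft should report both patterns and leave residence time undecided.

To decide it, she should tag the chromosomal gene without an added promoter. Codon-optimized mNeonGreen and a resistance cassette go between two arms, one comprising the final 500–700 coding base pairs minus the stop codon, the other 500–700 downstream base pairs. After transforming linearized DNA, she should confirm replacement by genomic PCR. The remedy for dimness is tandem mNeonGreen, flexibly linked and differently encoded to limit recombination.

Coexpressed red tubulin will show interphase microtubule breakdown, which is time zero, and spindle elongation, which marks anaphase. To reduce light damage, log-phase cells should spend the night in low-fluorescence medium, refreshed with 2 mg/mL ascorbic acid before imaging. She can then follow random fields for a couple of hours by spinning disk, taking roughly ten planes at 0.3 µm spacing every 15 seconds.

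Mitosis lasts about 8 to 14 minutes, so each cell's appearance and disappearance times need scaling. Early events become t/A and late ones (t−A)/(C−A), where t is the event time, A is anaphase onset and C is cytokinesis. Premitotic events are negative. She should report means, standard deviations and cell counts.

The line should match its parent in growth, development and mitotic duration, and the share of positive unsynchronized cells should approximate the share of the cycle occupied. If so, its timing takes precedence, although tag effects and faint pools mean that "not detectable" is the strongest negative claim. Cross-reaction is conjecture until she tests null or depleted cells.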